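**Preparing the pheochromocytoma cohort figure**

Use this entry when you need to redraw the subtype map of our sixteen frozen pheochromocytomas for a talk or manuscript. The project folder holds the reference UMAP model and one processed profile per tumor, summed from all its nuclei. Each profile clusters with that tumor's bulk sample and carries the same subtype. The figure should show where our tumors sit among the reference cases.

Use the existing all-nuclei profiles as they are.

1. Load the saved profiles. Normal nuclei sometimes separate such sums from their bulk samples, with results varying among labs, which is why new cohorts are compared with neoplastic-only sums. These sixteen already agree with bulk, so there is nothing to repair.
2. Project them with `umap_transform` and the saved model, so that the reference coordinates stay the same between figures.
3. Color the reference by subtype to make the groups visible, label our tumors with their recorded calls, and export the plot.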